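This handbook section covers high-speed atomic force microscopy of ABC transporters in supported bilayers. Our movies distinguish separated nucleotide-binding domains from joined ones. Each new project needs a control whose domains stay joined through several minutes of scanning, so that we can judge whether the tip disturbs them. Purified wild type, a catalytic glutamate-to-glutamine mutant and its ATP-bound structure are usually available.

1. Prepare mutant, vanadate-treated wild type and untreated wild type with Mg-ATP and substrate, because either trap can fail. The mutation holds TmrAB closed for tens of minutes but leaves MRP1's half-minute closure unchanged.
2. Count the closed fraction, because vanadate leaves some transporters mostly open.
3. Time individual closures in long movies at several gentle forces, because structures show abundance without revealing duration, and spontaneous opening could resemble tip damage.
4. Choose a well-populated trap that clearly outlasts untreated wild type and spans your scan, because the control must remain closed throughout.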